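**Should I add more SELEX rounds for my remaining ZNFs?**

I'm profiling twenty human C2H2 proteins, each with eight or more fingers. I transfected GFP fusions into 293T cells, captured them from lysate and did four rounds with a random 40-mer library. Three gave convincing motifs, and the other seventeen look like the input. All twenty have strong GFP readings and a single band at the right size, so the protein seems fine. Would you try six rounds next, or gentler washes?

The detail that stands out is that all twenty came from human cell lysate. For zinc-finger arrays, your hit rate is ordinary for that source, and failed preparations routinely have good fluorescence and clean bands. Extra rounds won't help if nothing is being specifically retained.

I'd remake the seventeen in wheat germ extract before touching the washes. On an untested panel it tends to give motifs for around half, about three times what lysate does, though your leftovers may be harder. E. coli translation generally does worse than either.

Move the inserts into an SP6 vector with N-terminal eGFP, adding array-only constructs for the big ones. Use 5 µL of coupled transcription-translation reaction per selection per cycle. Capture on anti-GFP beads, wash out extract and template, and select in zinc-supplemented buffer with about 140 mM KCl at pH 7.

The size of the gain is uncertain, so run a few identical fusions from both sources together, including your three successes, and score replicated motifs. Keep the motifs you already have, since sources generally agree when both work.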